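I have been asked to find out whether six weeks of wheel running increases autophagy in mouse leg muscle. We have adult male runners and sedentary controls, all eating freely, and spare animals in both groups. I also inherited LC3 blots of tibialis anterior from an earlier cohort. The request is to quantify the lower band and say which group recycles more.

None of those muscles was collected with clearance blocked. LC3-II is both made and destroyed, so a darker band could mean faster formation or slower removal. I need its buildup under colchicine.

That usually works in fed mice, but some labs see no rise, so my first job is a pilot in fed, sedentary wild types. I will inject 0.4 mg/kg or vehicle intraperitoneally at 0 and 24 hours and collect muscle at 48.

If LC3-II clearly climbs, I can keep everyone fed and size the groups from the pilot's variance. I will blot runners and controls together, normalize to a loading control, subtract each vehicle mean from its colchicine mean, and test the training-by-colchicine interaction.

What if it stays flat? More drug is out, since 0.6 mg/kg can kill. I would call basal flux unresolved and add matching arms fasted during treatment, as I would to study induction. That needs explicit approval, water, close monitoring and the shortest fast that gives accumulation. Those arms would tell me only about induced flux.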